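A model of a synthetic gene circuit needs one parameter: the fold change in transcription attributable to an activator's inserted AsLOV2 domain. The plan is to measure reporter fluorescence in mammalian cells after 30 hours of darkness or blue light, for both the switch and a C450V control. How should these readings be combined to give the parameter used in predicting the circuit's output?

After autofluorescence is subtracted, model an unsaturated reading as the construct's activity multiplied by any general effect of light. Each dark/light ratio is then R = S × G, where S is the domain-dependent change and G is the shared general effect. Therefore:

R(parent) / R(control) = S(parent) / S(control).

This gives the desired parameter only when S(control) = 1, and a mutation doesn't guarantee that. For a Gal4-VP64 insertion in HEK293T-derived cells, overnight light changes C450V and I532E/A536E output about 20-fold, while Q513L is unresponsive. Dividing by such a responding control would put the parameter off twentyfold. Laboratories report differing results, so measure this term in your own activator.

Run Q513L, C450V, the parent and the activator lacking AsLOV2 in darkness and under the real 30-hour exposure. The last construct estimates G.

Ratios cancel absolute activity, so an inactive mutant can also give S = 1. Require the control to match the parent's dark output in both conditions, and confirm expression if that state is off. Divide by a mutant that passes. If neither does, treat neither as locked and use R(parent) / G.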